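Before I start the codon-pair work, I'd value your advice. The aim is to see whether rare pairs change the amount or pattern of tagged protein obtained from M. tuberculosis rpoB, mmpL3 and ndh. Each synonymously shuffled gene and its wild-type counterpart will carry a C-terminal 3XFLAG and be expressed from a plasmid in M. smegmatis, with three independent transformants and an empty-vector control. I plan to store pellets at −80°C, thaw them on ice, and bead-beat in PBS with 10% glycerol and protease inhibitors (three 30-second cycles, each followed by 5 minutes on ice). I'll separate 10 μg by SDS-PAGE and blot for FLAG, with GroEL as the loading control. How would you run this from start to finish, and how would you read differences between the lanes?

A C-terminal tag reveals anything that retains the end of the protein, so a smaller band could be either a breakdown fragment or a separately initiated product. Would breakdown mislead you here? Each pair encodes the same amino acid sequence and gets the same cold lysis with inhibitors, so handling should produce similar fragments in both. A reproducible band unique to the recoded gene therefore points to an effect of recoding, which is what you are asking about.

I'd go ahead. Sequence the constructs, harvest all transformants at matched OD, and process each pair together with the empty vector. Remove beads and debris with only a gentle spin, since MmpL3 and Ndh go with membranes, and warm MmpL3 in sample buffer at 37°C, since boiling can aggregate it. Run your 10 μg samples side by side, with a dilution series to keep FLAG and GroEL in the linear range.

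Expect roughly 130 kDa for RpoB, 100 for MmpL3 and 50 for Ndh, plus 3 for the tag. Compare full-length FLAG/GroEL ratios across the three transformants, reading a consistent drop as less accumulated protein. Bands in the empty vector are background, bands shared in similar proportions are unrelated to recoding, and recoded-only bands are a changed pattern.

Call those smaller C-terminal products for now. If you later want their origin, add an early stop codon: fragments of the full-length protein will vanish, whereas independently initiated products should generally persist.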